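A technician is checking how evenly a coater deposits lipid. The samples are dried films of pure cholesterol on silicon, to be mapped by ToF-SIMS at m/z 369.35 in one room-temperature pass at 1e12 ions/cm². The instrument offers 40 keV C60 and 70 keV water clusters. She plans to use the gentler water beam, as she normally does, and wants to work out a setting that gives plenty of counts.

A hasty switch to C60 would sacrifice signal here. Counts equal dose × area × yield, and yield combines ejection, ionisation and survival. Gentleness improves survival, so a gentle beam can still lose on the other factors, as Ar/CO2 apparently does against 40 keV C60 in positive-mode imaging of dried brain. Water, however, also enhances ionisation, and it leads on pure films like hers. She should proceed as planned. Since energy per mass equals beam energy / (n × constituent mass), targeting 0.20 eV/u gives n = 70,000 / (0.20 × 18), or roughly 20,000 molecules.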